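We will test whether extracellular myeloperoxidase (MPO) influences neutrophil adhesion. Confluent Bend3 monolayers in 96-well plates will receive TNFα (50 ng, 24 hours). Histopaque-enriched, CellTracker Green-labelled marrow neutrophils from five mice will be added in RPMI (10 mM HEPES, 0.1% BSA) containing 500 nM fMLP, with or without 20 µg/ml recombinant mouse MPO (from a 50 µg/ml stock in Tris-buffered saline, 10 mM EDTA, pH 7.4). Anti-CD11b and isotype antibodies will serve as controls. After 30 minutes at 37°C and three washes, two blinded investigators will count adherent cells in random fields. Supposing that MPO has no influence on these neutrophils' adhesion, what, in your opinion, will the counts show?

Let's imagine we end up wrongly reporting that MPO changes adhesion, even though anti-CD11b blocked and the isotype did nothing. Those controls show that the assay depends on integrins, but neither tests what arrives with the MPO.

So we work back to the dilution. Getting 20 µg/ml from a 50 µg/ml stock makes the stock 40% of the well, giving 4 mM EDTA. RPMI contains roughly 0.4 mM each of calcium and magnesium, falling to about 0.5 mM combined after dilution. We would need only about that much EDTA to cause trouble, and we have roughly eight times more.

Mac-1 and LFA-1 need divalent cations to bind their ligands, so fMLP cannot produce normal firm adhesion in those wells. Thirty minutes at 37°C will also loosen endothelial junctions and matrix attachment, and three washes may remove patches of monolayer. By comparison, the added protein is trivial beside 1 mg/ml BSA, and any activation by trace endotoxin could not overcome the chelation.

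We should therefore see far fewer adherent neutrophils in the MPO wells, probably at or below the anti-CD11b level, even though MPO itself does nothing. To get a meaningful comparison, we should exchange the MPO into EDTA-free assay medium, recheck its concentration and activity, and compare it with identically processed buffer, confirming that the monolayers survive washing. A well containing 40% original storage buffer without MPO should reproduce the false inhibition.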